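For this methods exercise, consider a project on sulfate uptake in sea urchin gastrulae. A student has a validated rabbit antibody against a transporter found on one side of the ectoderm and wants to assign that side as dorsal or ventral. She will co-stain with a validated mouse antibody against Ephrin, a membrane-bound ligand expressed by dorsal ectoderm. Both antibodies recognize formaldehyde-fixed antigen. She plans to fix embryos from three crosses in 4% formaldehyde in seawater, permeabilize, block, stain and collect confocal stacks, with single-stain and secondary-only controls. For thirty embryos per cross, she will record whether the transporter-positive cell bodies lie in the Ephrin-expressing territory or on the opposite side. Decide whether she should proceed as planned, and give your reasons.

The assignment depends on Ephrin staining in a fixed gastrula marking the side that makes Ephrin. If that were false, how would it happen? A secreted ligand could accumulate far from its source, but this one is membrane-bound. It could still travel on long, thin cell processes, and I know that sea urchin embryos have fine filopodia that formaldehyde preserves poorly. Fixation might therefore erase part of the real distribution.

Would that change her answer, though? It would matter if she were asking how far Ephrin reaches or which cells it contacts. She is asking where cell bodies lie relative to a broad sheet of expressing ectoderm. Losing protrusions would leave that sheet in place, and retaining them would hardly make the opposite side brighter than the source. The straightforward account is much stronger.

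Could the fixative suit one antibody and spoil the other? Both are stated to recognize formaldehyde-fixed antigen, so I can let that go. Bleed-through, or background from the pigment cells that I know settle in dorsal ectoderm, could mimic dorsal overlap. Her single-stain and secondary-only controls would expose those signals, and rabbit and mouse primaries are easy to detect separately.

I also wonder whether she needs a ventral marker, since absent staining is weak evidence alone. But each scored embryo contains its own positive dorsal territory, and the transporter is already known to be one-sided. Lying opposite that territory is a positive geometric observation. Confocal stacks keep near and far surfaces apart however the embryo settles, and would also make an unexpectedly lateral domain apparent. A graded Ephrin boundary could confuse a few marginal cells without reversing the two sides.

Finally, ninety embryos across three crosses are ample for what should be a nearly uniform result, and an abnormal batch would stand out against the others.

None of these objections survives for the question she is asking. I am confident that the marker, imaging and existing controls can assign the side, and she should proceed as planned.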